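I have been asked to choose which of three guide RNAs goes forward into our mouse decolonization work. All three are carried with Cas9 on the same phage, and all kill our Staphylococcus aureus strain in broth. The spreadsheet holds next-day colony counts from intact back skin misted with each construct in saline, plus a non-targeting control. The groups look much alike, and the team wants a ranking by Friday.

I can't rank guides from these counts. A saline mist dries in roughly 15 minutes, whereas killing takes hours, and bacteria probably need water to keep making Cas9 and guide. Even 500 phage per cell can then achieve nothing detectable, and allowing time for adsorption may not help. I'll request a repeat with every construct, including the control, in hydrogel that stays moist throughout our broth killing time. Then I'll rank by control minus targeting mean log₁₀ counts. The evidence for drying is thin, so I'll keep saline arms to check whether the vehicle matters.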